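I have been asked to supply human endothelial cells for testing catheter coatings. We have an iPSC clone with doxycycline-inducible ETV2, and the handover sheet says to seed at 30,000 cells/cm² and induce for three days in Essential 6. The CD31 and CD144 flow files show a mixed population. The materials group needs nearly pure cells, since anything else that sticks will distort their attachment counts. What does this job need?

Essential 6 lacks pluripotency growth factors, but it contains insulin, which can lower purity during ETV2 induction. I will seed at 100,000–300,000 cells/cm², then give the nearly confluent sheet three days in plain DMEM/F12 with only 1 µg/mL doxycycline. That should make upward of nine cells in ten endothelial. Numbers will drop, so leaving room for growth is pointless, and I can expand the cells afterward. Labs differ on whether this helps, so I will run Essential 6 alongside and compare double-positive fractions before promising a batch.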